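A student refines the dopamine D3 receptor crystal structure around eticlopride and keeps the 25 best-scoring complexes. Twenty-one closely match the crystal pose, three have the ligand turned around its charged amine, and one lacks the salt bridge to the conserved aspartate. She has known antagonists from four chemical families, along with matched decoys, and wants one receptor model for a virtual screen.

**Should she discard the four unusual complexes?**

No. Screening uses the emptied pocket, and one molded around an odd pose may recognize other antagonists best.

**How should she choose candidates?**

She should cluster the complexes by their interaction fingerprints, which list contact types for each residue, and take each cluster's top scorer, counting single-member clusters too.

**What decides the winner?**

She docks antagonists and decoys into every candidate and the crystal, compares early enrichment, and confirms with withheld antagonists. The crystal competes because even a faithful pose can leave a worse screening pocket.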